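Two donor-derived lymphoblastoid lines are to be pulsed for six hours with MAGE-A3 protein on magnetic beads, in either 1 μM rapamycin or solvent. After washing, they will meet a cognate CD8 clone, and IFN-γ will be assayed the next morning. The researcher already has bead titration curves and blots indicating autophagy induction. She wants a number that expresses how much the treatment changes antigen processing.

The customary number is R, treated IFN-γ divided by solvent IFN-γ, but it includes every action of the drug.

Below saturation, model the bead response as uptake × processing × general coculture responsiveness. If rapamycin multiplies these by u, p and g, then

R(beads) = u × p × g.

The factor g can fall below one despite washing and apparently normal viability, uptake and MHC-I. Weakened stimulation or drug carryover might be responsible, but neither is established. She should therefore plan for a net decrease even with autophagy induced, and pilot it, since the supporting evidence is narrow.

Minimal peptide binds surface MHC-I directly. Assuming it experiences the same g,

R(peptide) = g.

Excess peptide can conceal g, so she must titrate both antigens to similar, subsaturating responses and run both with drug and solvent in each line. Taking logarithms and subtracting gives

D = ln R(beads) − ln R(peptide) = ln u + ln p.

She should compute D per experiment and test its mean against zero. Falling ratios with D near zero point to g. Because u remains in D, she must measure labelled-bead uptake and assign to processing only what it leaves unexplained.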